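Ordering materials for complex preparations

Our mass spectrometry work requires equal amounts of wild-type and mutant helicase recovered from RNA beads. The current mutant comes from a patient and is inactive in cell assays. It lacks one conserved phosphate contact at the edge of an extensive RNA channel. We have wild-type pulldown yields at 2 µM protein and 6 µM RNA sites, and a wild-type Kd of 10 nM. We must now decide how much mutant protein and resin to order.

1. Budget provisionally for nearly the wild-type yield. The surviving channel contacts can retain RNA even when cellular activity is lost, so ordering severalfold extra may waste material.
2. Confirm that free RNA sites greatly exceed Kd, because occupancy equals free sites/(free sites + Kd). With roughly 4 µM free, a tenfold rise in Kd still allows about 98% capture before washing.
3. Run one small preparation with the full washes, since other groups report varying outcomes. Scale the order by the measured ratio of wild-type to mutant recovery.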